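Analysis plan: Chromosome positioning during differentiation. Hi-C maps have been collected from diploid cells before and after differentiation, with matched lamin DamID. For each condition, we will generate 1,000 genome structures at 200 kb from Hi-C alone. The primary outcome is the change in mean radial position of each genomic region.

Both conditions will use a separately specified interchromosomal cutoff of 0.002, retaining contacts expected in as few as two structures. These sparse events jointly constrain chromosome placement, so ending at 0.008 could distort the profiles being compared. Contacts will enter in order of decreasing probability, with assignment and coordinate optimization iterated to convergence at each stage. Low violation counts will not trigger early termination. Because this threshold is unproven for noisy experimental maps, withheld DamID will be used to assess peripheral placement in each condition.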